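**Selective reagents and unusual substrates**

A hasty reader of a proton NMR spectrum can pass a chlorinated impurity as the intended bromide. Hydrochloric acid, added to unmask a phenol, can also exchange bromine for chlorine on a very electron-rich ring, probably because bromination reverses. Both compounds have the same aromatic splitting pattern.

More generally, a reagent's reputation for doing one job is earned on ordinary substrates. An unusual one may offer another place to react, and the readout may not distinguish the products.

**Worked case**

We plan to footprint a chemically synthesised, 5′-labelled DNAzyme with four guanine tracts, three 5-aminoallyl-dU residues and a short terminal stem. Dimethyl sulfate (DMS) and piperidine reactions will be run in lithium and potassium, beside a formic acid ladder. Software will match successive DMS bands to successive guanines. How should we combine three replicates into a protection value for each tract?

The modified base corresponds to the unusual ring, and the gel, which shows only fragment length, to the undiscriminating spectrum. Any extra cut would be given a guanine's number, pushing later assignments toward the 3′ end. Replicates would agree on the wrong answer. The chemist can change acids, but here the remedy lies in interpretation.

In enzymatically prepared DNA, aminoallyl-dU gives bands in both reactions after piperidine, for unknown reasons. Synthetic strands probably do too, so first run a thymine version alongside and look for bands unique to the modified strand. If they appear, give the software A, G and aminoallyl-dU as ladder positions, and G and aminoallyl-dU as DMS positions. Subtract background, normalise to total lane signal, and calculate 1 − (potassium intensity / lithium intensity). Average the replicates at guanines only.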